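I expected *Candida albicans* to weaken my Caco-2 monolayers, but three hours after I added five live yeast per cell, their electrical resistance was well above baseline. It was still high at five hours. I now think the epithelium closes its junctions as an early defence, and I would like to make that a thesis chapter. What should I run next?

Measure tracer leakage before pursuing that idea. Repeat the exposure with 1 mg/mL Lucifer Yellow in the upper chamber, reading fluorescence below at the start and every hour for at least seven hours. Express the increase as a percentage of the increase in uninfected wells. Reliably more than 100% means leakage, while less supports tightening. Dye builds up slowly, so do not stop early.

Even harmless yeast lift resistance for about six hours, possibly by piling onto the cells. With *Candida*, junctions can already be opening during that climb, so your readings leave their state undetermined.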